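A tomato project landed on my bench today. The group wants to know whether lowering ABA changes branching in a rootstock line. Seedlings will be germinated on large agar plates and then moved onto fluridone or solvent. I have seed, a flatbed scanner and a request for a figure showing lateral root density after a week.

Most people would divide laterals by root length, then check total counts in case stunting had inflated the ratio. That check could fool me. In Arabidopsis, fluridone increases actual lateral number on pre-existing root, apparently through a temporary auxin rise, and sharply reduces it on later growth. Totals can cancel, and scoring only new root misses the increase. I can't assume tomato matches, so I'll pilot doses around 800 nM and check the timing.

What matters most is marking every tip at transfer and scanning daily. If I miss a mark, starting root length gives an approximate boundary. Germinating on the drug would leave no boundary at all.

Around days three to four, I'll count emerged laterals and measure length above and below the mark, comparing each zone with the same zone on solvent. A higher count above it cannot be blamed on stunting. Staging primordia would tell me whether more were initiated or they simply emerged sooner. Waiting a week risks blending early auxin excess with later carotenoid shortage.

For the requested density, I'll divide emerged laterals by the distance from the root–shoot junction to the youngest emerged lateral, and show it beside the zone counts.

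Can I attribute anything to ABA? I'll need ABA and GR24 add-backs, plus inhibitor treatment of whichever ABA and strigolactone mutants we can get. Neither hormone appears to be the main cause in Arabidopsis. I'll also measure auxin within the first day, in roots alone, because shoots could dilute the signal. Auxin mutants might help, though their resistance is established mostly for elongation.

Norflurazon should reproduce the pattern if phytoene desaturase is responsible. Finally, I'll try about 20 µM retinal, scoring branching in both zones and elongation by day two, before that rescue fades. Even success wouldn't prove that retinal was depleted or controls auxin breakdown.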